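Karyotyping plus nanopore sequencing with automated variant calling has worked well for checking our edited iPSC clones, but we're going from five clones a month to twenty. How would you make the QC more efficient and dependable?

I would keep both methods, but stage them so that only promising clones get the expensive tests, and standardise how results are judged.

1. Sequence each parental bank once at about 30× and compare its clones against it, so you review only new variants.
2. Screen first with amplicon sequencing of the edit, mycoplasma testing and ddPCR for recurrent gains, especially 20q11.21, which karyotyping usually misses.
3. Sequence the best two or three clones per edit at about 30×, roughly one PromethION flow cell each, in fixed weekly batches.
4. Use a version-locked pipeline that reports identity, copy number, loss of heterozygosity, donor or plasmid integration, predicted off-target sites, and TP53 and BCOR variants. Take copy number from binned read depth, because Sniffles can miss large deletions and gains that are still too small for karyotyping. Always inspect the edited locus and its flanking depth, since a large deletion can make an amplicon look homozygous.
5. Set pass, review and fail criteria beforehand, and test them on previous clones, including known failures and a known large deletion and gain.
6. Karyotype finalists at the banking passage, counting at least 20 metaphases, because this catches mosaicism and rearrangements that sequencing can miss.

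If all twenty are final products, skip the triage and outsource karyotyping. If sequencing cost is limiting, a SNP array plus targeted long reads is a reasonable substitute, though it misses balanced rearrangements and most distant integrations and point mutations.

Freeze backup vials when you harvest DNA, so clones aren't accumulating changes while you await results.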